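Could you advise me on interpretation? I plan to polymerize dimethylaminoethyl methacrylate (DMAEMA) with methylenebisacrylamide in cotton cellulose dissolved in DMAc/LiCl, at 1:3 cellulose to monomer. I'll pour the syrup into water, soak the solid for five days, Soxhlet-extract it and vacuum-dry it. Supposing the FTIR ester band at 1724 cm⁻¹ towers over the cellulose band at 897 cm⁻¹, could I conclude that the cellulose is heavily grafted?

Most readers would ask about unreacted monomer, but that should not outlast your soaking and extraction. My concern is that you are translating everything retained into an amount of one product. Whenever several things feed a single reading, the one you name comes out too large. Pharmacologists face this when they equate a drug's disappearance from an enzyme preparation with metabolism. Much can vanish even without the cofactor the enzymes need, in amounts that differ between preparations for unknown reasons.

Your extra contributor comes from the methylenebisacrylamide, which crosslinks DMAEMA into microgel even while the mixture flows. Cellulose regenerates around the particles, Soxhlet extraction cannot dissolve them, and their esters absorb just as grafted ones do. The ratio can be ten or more times too high, so a lightly grafted product could give exactly the spectrum you describe.

Fortunately, the particles are around 30 µm wide and can be removed before you add water. Reserve some syrup, then dilute 10 mL to 50 mL with DMAc/LiCl. Centrifuge for ten minutes at about 1,450 × g and filter the supernatant through a 10–16 µm frit. Precipitate, wash and dry both the filtrate and the reserved syrup, and compare them to see your own bias. Quote the filtrate's 1724/897 ratio as a relative grafting index, without claiming that it proves covalent attachment.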